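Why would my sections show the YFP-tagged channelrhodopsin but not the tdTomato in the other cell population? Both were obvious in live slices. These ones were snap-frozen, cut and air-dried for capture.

Most likely the tdTomato leaked out. It's soluble, so it escapes when unfixed sections thaw and air-dry, whereas channelrhodopsin anchors the YFP in membranes.

- Check the filter first with a known tdTomato sample, then view a fresh section without liquid. A diffuse red haze suggests leakage.
- For existing blocks, barely warm sections onto precooled slides, keep them frozen, then go rapidly through 70%, 95% and 100% ethanol and xylene. Retention varies, so check for distinct somata.
- For new tissue, embed fresh and handle the same way, since snap-freezing before embedding loses tdTomato.
- Failing that, perfuse briefly with 1 to 2% PFA and cryoprotect in RNase-free sucrose before freezing. Use an FFPE-type extraction and check RNA quality on a spare section.

For intact RNA, other fallbacks are picking or sorting red cells from live slices, or a chromatin-bound H2B reporter. If you need dendrites, use mCherry fused directly to a multipass membrane protein, without a 2A or IRES.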